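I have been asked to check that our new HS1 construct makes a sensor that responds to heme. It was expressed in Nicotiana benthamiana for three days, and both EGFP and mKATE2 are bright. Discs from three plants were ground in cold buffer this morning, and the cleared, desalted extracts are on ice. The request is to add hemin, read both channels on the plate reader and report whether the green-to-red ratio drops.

Hemin and leaf discs make me pause. Intact discs bathed in hemin without surfactant can show no sensor response, even in the cytosol, probably because little gets in. Results differ between labs, so I would check that in our plants. For living leaves, I would raise labile heme with 5-aminolevulinic acid and lower it with gabaculine, watching the cytosol, plastids or mitochondria, since nuclei barely respond.

These discs have been ground up, though. The sensor is in solution, with no cuticle, wall or membrane between it and whatever I pipette in. An ordinary hemin titration is the right test, and I will do it as requested.

1. I will dissolve fresh hemin in DMSO and protect it from light.
2. I will dilute the three extracts to similar mKATE2 signals in the same buffer near neutral pH, keeping each plant separate.
3. I will set up a series from nanomolar to low micromolar hemin, with equal DMSO throughout and a solvent-only mock. Other proteins in the extract bind heme too, so the range needs to be broad.
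4. I will give extract without sensor the same additions to provide blanks. Hemin absorbs light, so I will also run plain EGFP to reveal dimming unrelated to sensor binding.
5. I will read both channels until the signals settle, subtract the blanks and divide EGFP by mKATE2.
6. I will divide each ratio by its own mock and plot the result against added hemin.

Bound heme quenches EGFP, so a working sensor should give a ratio that falls toward a plateau while mKATE2 stays fairly steady. If the curve is flat, I should examine the hemin stock and the protein, including whether it is already loaded with heme. My report will state whether the sensor responds in extract, which is what I was asked to find out.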